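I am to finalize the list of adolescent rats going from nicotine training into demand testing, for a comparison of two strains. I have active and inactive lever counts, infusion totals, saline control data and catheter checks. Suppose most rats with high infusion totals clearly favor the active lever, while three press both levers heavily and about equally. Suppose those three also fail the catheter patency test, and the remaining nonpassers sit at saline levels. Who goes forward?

I check patency before interpreting any lever counts. All three indiscriminate high responders fail, so I cannot trust their recorded infusions as intravenous nicotine intake.

With working catheters I would keep them, because some adolescent rats take considerable nicotine without an early lever preference and then discriminate as the requirement rises. Dropping such rats can shape a strain comparison. Here, though, I have no rat with credible high intake that fails only discrimination.

I'll record three catheter exclusions, leave out the saline-level responders, and advance the rats that pass the usual criteria.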